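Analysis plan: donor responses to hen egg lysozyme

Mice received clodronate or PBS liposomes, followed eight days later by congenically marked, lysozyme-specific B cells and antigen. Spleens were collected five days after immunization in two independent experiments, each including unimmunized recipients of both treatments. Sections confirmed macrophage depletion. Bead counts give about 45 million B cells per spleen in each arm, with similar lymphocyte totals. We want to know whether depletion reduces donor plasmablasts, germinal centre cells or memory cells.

The primary outcome will be the absolute number of each donor subset per spleen.

That outcome becomes misleading when clodronate shrinks the whole splenic B cell pool, which can happen despite an eight-day wait. A subset's count equals total B cells multiplied by its frequency among them, so general loss can resemble failed priming of every subset. Responses then need to be expressed relative to B cells in the same spleen. Here, both arms have about 45 million B cells. The pool contributes a fold change of about one, and ordinary counts answer the question.

The analysis will proceed in this order.

1. We will gate live single lymphocytes and then B cells, retaining CD138-positive events with reduced CD19 so that plasmablasts are included. Donor and subset gates will be identical across treatments.

2. We will calculate cells per spleen as (subset events ÷ bead events) × beads added ÷ fraction of the spleen stained.

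3. We will display lymphocyte and B cell totals by treatment and experiment. Laboratories differ on whether clodronate lowers these totals, so anyone reusing this plan should check their own.

4. We will inspect donor counts in unimmunized recipients to confirm comparable engraftment.

5. For each subset, we will model log count with treatment as the effect of interest and experiment as a block. We will report the back-transformed fold change and its 95% confidence interval, showing one point per mouse.

6. We will also calculate each subset's percentage of all donor cells, to distinguish a selective change from a uniformly smaller response.

Given comparable engraftment, a lower count in depleted mice will be read as a reduced donor response. If that subset also loses share among donor cells, we will describe the effect as selective. No adjustment for pool size is needed.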